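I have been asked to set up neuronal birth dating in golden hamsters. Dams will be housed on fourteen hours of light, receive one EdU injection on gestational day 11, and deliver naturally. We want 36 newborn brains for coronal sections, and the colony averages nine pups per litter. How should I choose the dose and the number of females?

I need developing animals to survive an exposure for days, with no known tolerance to guide me. Harm can persist after dosing ends. Liver flukes taken off prolonged, high-dose hydroxyurea still have few dividing cells days later, possibly because the intended pause killed them.

If EdU similarly outstays its purpose in embryos, nine per litter will overstate my yield. In rats, one injection above about 25 mg/kg can lower litter size, while 10 to 25 mg/kg labels neurons well with little effect on numbers. Hamsters may differ, so I will pilot 10 and 25 mg/kg against vehicle, checking signal and live births and scoring lost litters as zero. If births fall and staining is strong, I will lower the dose first, and only then size the order from the treated mean.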